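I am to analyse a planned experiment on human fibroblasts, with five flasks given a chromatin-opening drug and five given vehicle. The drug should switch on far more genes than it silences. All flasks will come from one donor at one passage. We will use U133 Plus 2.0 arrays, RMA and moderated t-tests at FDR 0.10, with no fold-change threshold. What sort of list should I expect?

Genetic background would be the usual worry, but with one donor it can't separate the groups. I keep returning instead to the lopsided response. A procedure that gives every sample the same spread of values has to offset a crowd of increases somewhere, and it probably does so partly among things that stayed put.

For me, the crowd is the induced genes, the procedure is RMA's normalization, and the bystanders are stable transcripts of similar brightness. Replicate flasks should agree closely, so even a slight displacement could earn a small p-value. I may get real inductions plus a long tail of modest changes, and be tempted to report that the drug reshapes nearly everything. I can't predict the count, since distortion that differs among replicates would hide real hits instead.

So I mustn't treat RMA output as fully normalized: leftover intensity-dependent skew could explain most of that tail. Before any tests I'll plot log2 difference against average intensity, both between groups and for each array against the probe-set means, trimmed 25% from each end.

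If I see a tilt, arch or S, I'll drop the controls, leaving N rows, and rank these within each array. Four times over, I'll discard the (N − 5000)/4 with the highest rank variance and re-rank. Each array gets a lowess curve, span 0.25, fitted to the same 5,000 survivors and subtracted from all its values. Then I'll check for flatter plots and lower replicate variance, and compare the lists before and after.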